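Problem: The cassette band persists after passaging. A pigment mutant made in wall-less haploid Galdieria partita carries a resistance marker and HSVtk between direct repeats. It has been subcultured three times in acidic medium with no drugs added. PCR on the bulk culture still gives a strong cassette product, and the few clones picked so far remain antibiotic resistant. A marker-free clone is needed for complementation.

**Remedy:** The usual first move is to add ganciclovir, and here it is correct. Excision is rare, so cells retaining HSVtk must be selected against. Ganciclovir falls short in *Cyanidiococcus*, where it only weakly slows carriers and 10 µg/mL 5-fluoro-2′-deoxyuridine is used to kill them. Your mutant belongs to *G. partita*, which responds to ganciclovir, so there is no reason to switch. Follow your normal treatment in antibiotic-free medium alongside wild type. Accept clones once PCR shows excision and antibiotic sensitivity has returned.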